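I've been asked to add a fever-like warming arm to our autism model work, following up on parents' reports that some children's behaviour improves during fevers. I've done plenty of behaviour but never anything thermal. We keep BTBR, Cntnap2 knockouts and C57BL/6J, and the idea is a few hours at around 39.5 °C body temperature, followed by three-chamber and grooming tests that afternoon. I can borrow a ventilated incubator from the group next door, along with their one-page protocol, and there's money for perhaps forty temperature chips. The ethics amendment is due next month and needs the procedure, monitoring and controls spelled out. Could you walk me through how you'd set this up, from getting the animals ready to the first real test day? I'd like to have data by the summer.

I'd start with a pilot of three or four mice per strain, because strains can need incubator settings about 5 °C apart for the same body temperature. B6 need around 38.5 °C, which overheats C58/J, and resting temperature won't tell you which lines run hot. Yours may not, but calibrate the heavier BTBRs and hyperactive knockouts separately, whatever the borrowed protocol says.

Implant chips under isoflurane, allow one to two weeks' recovery, check them against a rectal probe and habituate mice to the incubator. Preheat it, check temperatures at cage level, and start around 37 °C for B6 and 33.5 °C for the others. Raise it in half-degree steps, only after body temperature levels off below target, to hold mice at 39 to 40 °C for three hours. Provide water gel and scan every five minutes until stable, then every ten.

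In the amendment, specify removal and cooling at 40.5 °C or for prostration, laboured breathing or seizures, with euthanasia if recovery isn't prompt. Use young adults, since older Cntnap2 knockouts develop seizures. Controls get identical chips, handling and time in an unheated enclosure, ideally with wild-type littermates for the knockouts.

Your remaining chips won't power six groups, so I'd begin with BTBR and B6, about fourteen each, giving heat and sham a week apart in counterbalanced order with fresh stranger mice.

On test day, weigh, warm in staggered starts at each strain's setting, and test after a fixed, gradual cool-down to baseline, around 80 minutes. Score blind and record locomotion, because heat causes both lethargy and grooming. A null result would still leave fever's immune component untested.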